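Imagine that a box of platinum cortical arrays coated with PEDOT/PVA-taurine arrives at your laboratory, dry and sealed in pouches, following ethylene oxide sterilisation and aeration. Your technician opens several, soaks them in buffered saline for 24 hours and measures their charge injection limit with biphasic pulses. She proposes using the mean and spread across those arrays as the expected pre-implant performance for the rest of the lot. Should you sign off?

Anyone who marked her figures down for sterilisation would be counting the same loss twice. The worry applies when a limit was recorded on fresh coating, because subsequent drying and ethylene oxide exposure tend to reduce it. Look at the order of events here. The arrays were already sterile when she rehydrated and pulsed them, so her readings include whatever the processing did. Sign off on her mean and spread as they stand. After surgery, make the routine check of polarisation in tissue at the pulse width you intend to use.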